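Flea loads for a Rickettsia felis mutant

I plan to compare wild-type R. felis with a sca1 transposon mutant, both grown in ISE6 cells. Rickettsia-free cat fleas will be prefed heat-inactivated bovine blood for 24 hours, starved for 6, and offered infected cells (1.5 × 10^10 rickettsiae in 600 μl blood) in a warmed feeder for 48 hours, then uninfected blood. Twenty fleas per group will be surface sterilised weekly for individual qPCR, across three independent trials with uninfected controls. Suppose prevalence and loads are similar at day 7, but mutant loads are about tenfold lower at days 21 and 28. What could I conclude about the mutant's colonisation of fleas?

The first question is whether both strains enter the flea in comparable condition. Forty-eight hours in warm blood could reduce viability, conceivably more for the mutant. However, the bacteria are supplied within host cells, and hungry fleas begin feeding early, before much deterioration. A deficit in viable dose large enough to explain a tenfold late difference should also lower prevalence or load at day 7, which it does not.

That argument would weaken if day 7 qPCR mainly detected leftover inoculum DNA, since it counts dead organisms too. By then, however, these frequently feeding, rapidly defecating insects have had about five days of clean blood, and surface sterilisation limits external contamination. Residual DNA would have to dominate the signal and conceal a strain-specific loss of viability, an unlikely combination.

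The remaining issue is attribution. A transposon can affect neighbouring genes, and a clone can carry secondary changes. This does not undermine the strain comparison, but complementation or an independent insertion would be needed to assign the phenotype firmly to sca1.

The supported conclusion is that the mutant is acquired and establishes early infection about as well as wild type, but is impaired in reaching or maintaining normal loads later, consistent with a contribution of Sca1 to sustained colonisation. Falling mutant loads would suggest poor persistence, whereas stable loads alongside rising wild-type loads would suggest reduced expansion. Whole-flea qPCR does not identify the affected tissue or establish an effect on transmission.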